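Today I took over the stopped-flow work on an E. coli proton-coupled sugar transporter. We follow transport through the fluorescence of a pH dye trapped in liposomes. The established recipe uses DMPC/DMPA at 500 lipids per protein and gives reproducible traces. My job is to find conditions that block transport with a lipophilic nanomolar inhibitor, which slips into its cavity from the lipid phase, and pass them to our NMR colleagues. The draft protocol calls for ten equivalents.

First I need to reconstitute the transporter in POPE/POPG (4:1) alongside the established mixture, both at 500 lipids per protein. Good traces show that the protein works, but say nothing about whether the drug can get to it. DMPC/DMPA can push the necessary dose up about thirtyfold, so ten equivalents may well look like solvent. Reading fluorescence does not change the route the compound must take.

Next I will cover 1 to at least 300 equivalents in each preparation, since a series ending at 100 might stay flat. Every sample will sit for an hour at room temperature, and I will normalize initial rates to the solvent control for that lipid. Protein-free vesicles will tell me whether the drug causes proton leaks.

Then comes the loading. For R moles of drug and L of lipid per mole of protein, the membrane mole fraction is at most R/(R + L). Mine runs from about 2% at ten equivalents to 38% at 300. A lost signal at that upper end could mean aggregation or broken membranes, which makes changing lipids the better remedy.

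If the potencies differ, I will request proton magic-angle-spinning NOESY on protein-free vesicles in heavy water, with one drug per five lipids and mixing times of 50 to 400 ms. Fainter drug-to-chain cross peaks would support poorer penetration, though mobility also alters them.

Finally, I will hand over the mixture that gives low-dose inhibition, together with the verified ratios. We must confirm that basal transport and the spectral fingerprint survive, and collect a new drug-free spectrum, since lipids alone can move peaks. Matching spectra would not establish matching sensitivity.

I am treating thirtyfold as a planning figure with narrow support. It is unclear whether headgroup, chain length or saturation matters, and I would not apply it to detergent samples or to compounds that bind from water.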